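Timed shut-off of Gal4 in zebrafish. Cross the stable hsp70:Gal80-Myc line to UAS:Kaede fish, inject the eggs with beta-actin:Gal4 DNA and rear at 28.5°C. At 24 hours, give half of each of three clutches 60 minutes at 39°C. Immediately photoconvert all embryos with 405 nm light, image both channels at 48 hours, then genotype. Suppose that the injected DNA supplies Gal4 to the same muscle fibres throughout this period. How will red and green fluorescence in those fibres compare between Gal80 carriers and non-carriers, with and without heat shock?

I need to separate Kaede made before 24 hours from Kaede made afterwards. Gal4 should drive the reporter in the fibres that received DNA, so all four groups start with green protein. The violet light converts this irreversibly to red, which is stable enough to remain the next day. Green at 48 hours therefore mostly reports new synthesis. Gal80 blocks the activation domain of ordinary full-length Gal4, which I take this construct to encode, but does nothing to existing Kaede.

My first concern is the lag. Gal80 needs perhaps an hour or two to accumulate, and existing Kaede mRNA and immature protein will still yield green after conversion. To hide the shut-off, that carryover would have to rival a full day of continued transcription. A few hours' worth of production seems more plausible, so I expect some residual green with a clear difference from controls.

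I also wonder whether one pulse supplies enough Gal80, since injected DNA can give high Gal4 levels. An hour at 39°C induces hsp70 strongly, though, and Gal80 protein can outlast the pulse. Escape would have to be early and widespread to erase the contrast, whereas it is more likely to affect a few heavily loaded fibres. Finally, promoter leak could repress the unheated carriers, but basal hsp70 activity in muscle at 28.5°C is normally far below induced activity.

I therefore expect broadly similar red fluorescence in all four groups, allowing for mosaic variation. Non-carriers, whether heated or not, and unheated carriers should also show strong new green, making their fibres yellow in an overlay. Heat-shocked Gal80 carriers should have red fibres with little green and a markedly lower green-to-red ratio. That pattern would show that induced Gal80 shut down further Gal4-driven expression, with the heated non-carriers excluding heat alone as the cause.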